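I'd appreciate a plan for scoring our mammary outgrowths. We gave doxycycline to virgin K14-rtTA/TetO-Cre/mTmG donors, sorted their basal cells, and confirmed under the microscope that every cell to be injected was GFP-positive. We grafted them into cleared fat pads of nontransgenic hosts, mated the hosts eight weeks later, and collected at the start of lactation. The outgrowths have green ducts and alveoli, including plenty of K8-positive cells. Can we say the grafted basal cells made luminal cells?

Yes, subject to the usual check on sort purity. Green luminal cells at lactation are suspect when this driver is used in an intact gland, because it can recombine the reporter in previously unlabeled luminal cells during pregnancy without doxycycline. Your cells were already green when injected, and the hosts have no reporter. Later Cre activity cannot create a new green lineage, so GFP identifies descendants of the graft and you can use the standard transplant analysis.

1. Document the starting population. Show the basal gate, doublet exclusion and post-sort reanalysis, along with K14 and K8 staining of an aliquot if you kept one. The claim depends on the injected cells having been basal.

2. Examine each fat pad as a whole mount. Count a take when a green, branched tree radiates from the injection site. Exclude GFP-negative epithelium growing in from the edge, which suggests incomplete clearing.

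3. Stain sections for GFP, K8 and a basal marker such as K14 or smooth muscle actin. Use thin confocal planes to confirm that membrane GFP surrounds the luminal cells themselves, since myoepithelial processes lie very close to them.

4. Score ducts and alveoli separately, in fields sampled throughout each outgrowth. Record whether both layers are green and whether the alveoli show signs of secretion.

5. Report takes per injected fat pad, the number of cells injected, and the proportion of outgrowths containing both lineages. Summarize by animal, and state how many independent donor preparations you used.

If the purity and staining hold up, conclude that the basal cells generated luminal cells after transplantation. You do not need a never-induced pregnant cohort for that conclusion. Keep the words "after transplantation" in the claim, because grafting draws out a potential that basal cells need not use in an undisturbed gland.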